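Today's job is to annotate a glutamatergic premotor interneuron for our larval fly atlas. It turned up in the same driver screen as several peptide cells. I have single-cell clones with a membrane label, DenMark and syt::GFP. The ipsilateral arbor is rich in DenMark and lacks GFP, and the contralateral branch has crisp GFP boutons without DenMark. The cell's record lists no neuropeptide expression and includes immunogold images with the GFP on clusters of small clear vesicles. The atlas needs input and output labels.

The question is whether I can trust the lack of GFP on the ipsilateral side. I would hesitate if this were one of the peptide cells, because syt::GFP can ride mostly on their dense-core vesicles. A branch could then make ordinary synapses and stay dark, however bright the rest of the cell looked.

That explanation has no footing here. This neuron is not peptidergic, and the gold particles put the reporter directly on clear vesicles. Its boutons demonstrate detection of exactly the pool I care about, so the standard reading holds.

I will follow the membrane channel through each clone to check that both branches join the same soma. Then I will compare each marker with nearby background and disregard any smooth, dim GFP along the primary neurite as probable transport. I see no reason to set up more crosses or cut more sections.

The entry will list the ipsilateral arbor as input and the contralateral boutons as output, with DenMark and syt::GFP given as the evidence.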